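Dear student,

A hasty reader takes matching trees from two methods as proof of a lake bacterium's genus. Yet both methods start from one sequence alignment. Where genera differ by only a few bases, a small misalignment can send both to the wrong answer.

Likewise, several proteins freed from the same artificial tether might all travel late in starved cells, possibly because untethering is slow while transport is normal. In each case, the confirmation inherits the original's weakness. Now to your plan.

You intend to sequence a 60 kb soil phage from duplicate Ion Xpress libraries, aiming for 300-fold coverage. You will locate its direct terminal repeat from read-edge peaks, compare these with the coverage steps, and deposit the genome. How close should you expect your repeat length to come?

Your checks also have a single source, so a fault there would move them together. The library is your alignment, the peaks and steps are your two trees, and the duplicate is another protein on the same tether. If terminal DNA is underrepresented, all will support too short a repeat.

Expect a likely minimum, then. A sharp, reproducible Ion Torrent peak can lie about 75 bp inside one end while the other is right. The cause is unknown and the evidence slim, so don't simply add 75. Sanger-sequence virion DNA with outward-facing primers inside the repeat, 150–250 bp from each candidate. Look for the signal halving at an extra A, and take the preceding base as the end. Until then, call both positions approximate.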